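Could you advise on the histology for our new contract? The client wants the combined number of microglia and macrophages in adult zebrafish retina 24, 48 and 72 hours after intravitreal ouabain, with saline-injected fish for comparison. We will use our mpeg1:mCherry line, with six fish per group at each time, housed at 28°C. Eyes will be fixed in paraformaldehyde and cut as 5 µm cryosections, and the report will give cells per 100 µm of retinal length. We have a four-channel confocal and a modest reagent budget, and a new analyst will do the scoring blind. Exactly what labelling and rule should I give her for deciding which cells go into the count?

The tempting rule is to count every mCherry-positive cell with a nucleus, and in saline-injected retina that should work well. The weakness is that it assumes equal reporter brightness across the comparison. Ouabain brings in cells from outside the retina and changes the state of the residents, while mCherry needs time to accumulate and mature. Newly arrived macrophages could therefore be dim or negative, particularly at 24 and 48 hours. That would flatten the early response and make rising expression look like rising cell number. Blinding cannot correct this, and an anti-mCherry antibody only helps where protein has been made.

Identity is better anchored to an endogenous protein. The 4C4 antibody favours microglia and could miss the same recruits. L-plastin labels both populations and works in fixed cryosections, but it also marks neutrophils, which could matter early after injury. An Mpx stain removes those. Lymphocytes would remain, although they should be a small minority in a three-day sterile injury, and requiring mCherry would not fully exclude them because some adult B cells express mpeg1. Two antibodies, the reporter and DAPI fit the four channels.

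Thin sections scatter each cell into fragments, and phagocytes will contain dead neurons' nuclei, so each count must rest on the cell's own intact nucleus. That rule also disposes of autofluorescent debris. Retinal length is a sound denominator because swelling mainly alters thickness, and saline fish account for the needle wound. Separating microglia from macrophages is unnecessary for a combined total.

Stain for L-plastin and Mpx, using separately detectable antibodies in green and far red, plus DAPI. Have her count each intact, non-pyknotic nucleus belonging to an L-plastin-positive, Mpx-negative cell once, whether or not it shows mCherry. Tell the client that a few lymphocytes may be included. Reporter undercounting is an unproven risk here, but I am fairly confident this rule gives the more faithful time course.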